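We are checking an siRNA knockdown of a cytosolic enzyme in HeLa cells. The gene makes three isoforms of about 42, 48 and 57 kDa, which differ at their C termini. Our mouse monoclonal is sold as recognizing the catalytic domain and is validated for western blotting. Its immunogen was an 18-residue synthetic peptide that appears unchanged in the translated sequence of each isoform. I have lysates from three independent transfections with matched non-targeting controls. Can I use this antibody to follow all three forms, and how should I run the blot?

Yes, use it as a common-domain antibody and run an ordinary quantitative western.

A domain description can mislead when the immunogen reaches into alternatively spliced sequence, leaving some isoforms with only part of it. That is why coverage is judged by comparing each protein with the complete immunogen. Your complete immunogen is an 18-residue peptide that all three proteins contain, so their different ends cannot remove the binding sequence. There is no reason to build tagged isoforms or map the epitope for this experiment.

1. Measure the protein concentration of each lysate. Run a dilution series of control lysate to find a load at which signal rises in proportion to the amount applied.
2. Denature equal amounts in reducing sample buffer. Load each knockdown next to its matched control on a 10% gel with a size marker, and run it far enough to separate 42 from 48 kDa.
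3. Transfer the proteins, stain the membrane for total protein, and record that image for normalization.
4. Block, incubate with the monoclonal at the supplier's recommended dilution, wash, and apply an anti-mouse secondary. Wash again and image without saturating the bands.
5. Assign bands by their expected sizes. Subtract local background from each and divide by the total-protein signal of its lane.
6. For each isoform in each pair, calculate percent knockdown as 100 × (1 − normalized knockdown signal / normalized control signal). Report the three replicate values along with their mean.

Read the result in the usual way. A band of the right size that weakens with the siRNA supports both its identity and successful depletion. If a form is missing from the control lanes, the likeliest explanation is that these cells make little of it. If one persists after treatment, check whether its transcript contains the siRNA target, and consider slow protein turnover or an unrelated band at that position.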